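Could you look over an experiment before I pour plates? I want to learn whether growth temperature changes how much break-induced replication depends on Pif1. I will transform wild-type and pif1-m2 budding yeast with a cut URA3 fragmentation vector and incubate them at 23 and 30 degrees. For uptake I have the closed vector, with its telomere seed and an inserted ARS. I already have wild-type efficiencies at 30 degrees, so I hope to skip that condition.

Your counts come from cells that take up DNA and then keep it, with the cut vector also requiring repair. Division isolates repair only if both strains keep the circle equally well. Yours carries a telomere seed, and such a circle can produce no pif1-m2 transformants. An empty plate gives no ratio, and a poor yield disguises the mutant's defect.

Use a URA3 CEN/ARS plasmid without telomeric repeats, such as pRS416. From each competent batch, transform one aliquot with 100 ng of it and another with 100 ng of cut vector, then plate both at each temperature. Pilot the dilutions, as the new plasmid may give more colonies. Adjust for the proportion plated, divide cut-vector colonies by pRS416 colonies, and compare mutant with wild type at each temperature in at least three independent experiments.

Please do not skip wild type at 30 degrees. Your earlier values use another denominator, and the shift could masquerade as a temperature effect.

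This problem is documented for just one vector in S288C, without a proven cause, so include both circles in your pilot at both temperatures.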